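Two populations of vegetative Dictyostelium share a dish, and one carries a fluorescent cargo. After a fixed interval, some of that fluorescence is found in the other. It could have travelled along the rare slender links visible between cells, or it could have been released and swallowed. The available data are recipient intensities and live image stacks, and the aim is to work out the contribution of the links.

Write transfer as T = B + kn, where n is tube abundance, k is delivery per tube, and B covers other routes. If a drug changes only n, then

T(vehicle) − T(drug) = k[n(vehicle) − n(drug)].

This equals the tube contribution only when n(drug) is zero. Latrunculin seems suitable because it dismantles F-actin, yet in Dictyostelium 10 µM latrunculin B raises n approximately 25-fold, making the bracket negative. Tubes also occur in 5 µM latrunculin A. To bring n near zero, choose 50 µM cytochalasin D.

That choice rests on sparse evidence, so verify it. Seeing no tubes among N independent cells sets a 95% upper limit near 300/N per 100 cells. With a baseline around one per hundred, a useful limit requires about 1,000 cells. Alongside vehicle and cytochalasin, include latrunculin B to demonstrate detection and both drugs to demonstrate suppression. Match DMSO and count live, in drug, after 20–60 minutes at 22 °C.

Then compute T(vehicle) − T(cytochalasin D). Because impaired engulfment can lower B, the result measures cytochalasin-sensitive transfer, and assigning a route requires seeing cargo traverse tubes.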